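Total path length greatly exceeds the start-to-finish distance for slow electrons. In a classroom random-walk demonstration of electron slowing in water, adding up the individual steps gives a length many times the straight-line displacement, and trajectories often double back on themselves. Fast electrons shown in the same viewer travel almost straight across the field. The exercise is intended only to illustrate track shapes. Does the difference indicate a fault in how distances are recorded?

No, that is just what you should see. Slow electrons scatter through large angles, so they wander and double back, covering a long path while ending up near their start. Fast electrons mostly deflect very slightly, so their path length and displacement are nearly equal across the field.

For a walk of N equal steps in random directions, the typical displacement is the step length times the square root of N. A hundred steps of 1 nm therefore give 100 nm of path but only about 10 nm of displacement.

You can use the demonstration as it is. Drawing a straight line from start to finish on one slow track and one fast track makes the point nicely for students.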